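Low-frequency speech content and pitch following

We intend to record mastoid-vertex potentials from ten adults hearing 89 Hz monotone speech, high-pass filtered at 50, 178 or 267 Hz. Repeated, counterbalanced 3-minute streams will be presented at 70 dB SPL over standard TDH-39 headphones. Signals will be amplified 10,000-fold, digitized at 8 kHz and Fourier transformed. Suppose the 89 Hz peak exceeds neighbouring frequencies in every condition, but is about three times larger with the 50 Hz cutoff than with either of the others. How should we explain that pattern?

You cannot yet attribute the threefold difference to stronger neural pitch following. Electrical pickup from the headphones could produce much or all of the excess in the 50 Hz condition.

Standard TDH-39s are unshielded, and their coils sit close to the mastoid electrode and its lead. They can induce a copy of the stimulus waveform that rivals or exceeds a brainstem response, which is typically under a microvolt. Would that affect all conditions equally? No, because only the 50 Hz cutoff leaves the 89 Hz fundamental in the signal driving the coils. The other two largely remove it, assuming steep filters. Pickup therefore contributes at 89 Hz in precisely the condition with the large peak, and neither counterbalancing nor comparison with neighbouring frequencies removes it.

The smaller peaks are better evidence of a neural response. The remaining harmonics still beat at 89 Hz, and the auditory system follows that envelope, whereas linear pickup cannot recreate a missing frequency. Low-frequency content might also enlarge the true response, but these spectra cannot show by how much.

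Use shielded insert earphones with tubing, keeping the transducers away from the electrodes, and repeat each condition with the tubes clamped. Any peak that survives without audible sound is artifact. Also check timing, since pickup is essentially instantaneous and a brainstem response lags by roughly 5 to 10 ms. Interpret the difference as neural only if it passes these checks.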